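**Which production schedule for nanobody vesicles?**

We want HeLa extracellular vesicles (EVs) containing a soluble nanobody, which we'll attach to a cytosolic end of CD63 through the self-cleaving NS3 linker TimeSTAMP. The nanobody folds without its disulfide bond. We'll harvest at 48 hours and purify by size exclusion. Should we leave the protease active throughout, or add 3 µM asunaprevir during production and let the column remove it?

**Best answer**

Misfolding in the reducing cytosol is the usual fear with nanobodies, but yours doesn't need its disulfide.

I'd look instead at how your second schedule stops a reaction in cells and expects it to restart in purified particles. A block that is reversible in one environment needn't be reversible in another, since the surroundings have changed and washing the outside guarantees nothing about the inside. If your protease stays idle, you'll have well-loaded vesicles whose nanobody is still tied to the membrane, and total signal will overstate the soluble dose.

That happens with CD63 and Cre in HEK293-derived cells. EVs made in asunaprevir stay almost wholly uncleaved despite purification and days of warming, for unknown reasons. Untreated cells do package free Cre, apparently because cleavage is slow enough for some sorting to come first.

For a nanobody in HeLa this is only a suspicion, but I'd leave the protease active and keep one 3 µM culture as a reference. Blot equal particle numbers and choose by free nanobody per particle. Compare aliquots after 0 and 24 hours at 37 °C, and unless the free band grows, treat cleavage as finished at isolation. If you need more, try a DnaB mini-intein linker carrying C1A and S155D.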